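Different processes can produce the same outline, so counting outlines tends to overcount whatever you came looking for. Take bacteria under viral attack. Strains unable to build biofilm matrix can still form big aggregates, possibly pushed together by polymers from burst cells. A program that measures dark patches credits them with biofilm they never made.

Or take pollen, stained to show which grains are viable. Small droplets, probably escaped cytoplasm, take the dye too and are tallied as good grains. Varieties with many droplets look better than they are, on slide after slide.

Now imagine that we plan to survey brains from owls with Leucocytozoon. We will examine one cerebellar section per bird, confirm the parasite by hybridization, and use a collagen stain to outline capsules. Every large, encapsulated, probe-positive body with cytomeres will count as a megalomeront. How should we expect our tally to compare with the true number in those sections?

We are trusting a shape again, so expect any error to be upward. Our aggregate, our droplet, is a crowd of ordinary meronts inside a vessel, which can resemble a single megalomeront 300 µm wide. The probe recognises either stage, and collagen stains color vessel walls too. I can't tell you how large the excess will be, because the evidence comes from very few birds.

So before naming the stage, find out what the wall is. Stain an adjacent section for smooth muscle actin. Capsules can express actin too, so also look for lining cells, erythrocytes within an intact wall, and branches. If stain and anatomy agree, record a meront cluster. If further levels reveal one enlarged host cell with a central body, record a megalomeront. Otherwise, write "stage undetermined."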